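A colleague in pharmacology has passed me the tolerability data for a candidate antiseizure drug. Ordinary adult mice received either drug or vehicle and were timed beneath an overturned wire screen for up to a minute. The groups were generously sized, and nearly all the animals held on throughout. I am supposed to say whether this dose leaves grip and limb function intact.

The routine answer would be an equivalence test on latency, but it could pass a badly affected mouse. A screen has holds everywhere, and an animal can wait out the clock motionless, anchored by its hind feet and tail. More animals would only make that misleading agreement more precise.

For now I will write that hang time did not differ, that compensation or the cutoff could hide weakness, and that strength is undetermined.

At the next dosing I will film paws and tails and score anchoring and time in motion. I will also suspend a 3 mm metal rod, about 90 cm long, between posts roughly 60 cm over foam. Each mouse gets three attempts of up to a minute. I will note whether it dangles, swings its hind paws up, travels or falls, and compare groups attempt by attempt. Reaching a post counts as success.

Support for this comes from a single mutant line, so I must check that practiced vehicle mice cope and that times agree with the footage. Sedation or clumsiness could also cause falls.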